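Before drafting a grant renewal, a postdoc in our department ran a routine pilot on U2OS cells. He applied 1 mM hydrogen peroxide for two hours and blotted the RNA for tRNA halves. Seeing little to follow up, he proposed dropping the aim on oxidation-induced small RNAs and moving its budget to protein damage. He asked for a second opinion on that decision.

Halves appear on a blot when RNases break free of their inhibitor RNH1, and they grow abundant when oxidation also inhibits RTCB, the ligase thought to close the nicks. Peroxide blocks RTCB without detectably freeing the RNases. His pilot could therefore look empty even though oxidation can drive cleavage, and it does not justify cutting the aim.

The deciding experiment is a 2-hour exposure to 100 µM menadione, which brings about both changes. He needs four lanes: vehicle, menadione, 5 mM N-acetylcysteine (NAC), and menadione with NAC. He should probe for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, plus precursor tRNA-Tyr fragments to report RTCB inhibition. Arsenite would not settle the matter, because it only releases RNases and its cleavage is unaffected by NAC, whereas menadione's is abolished.

Experience elsewhere is mixed, so he should see this pattern on his own membrane before committing money. If strong halves appear and NAC prevents them, he should repeat with a non-thiol antioxidant, since NAC can inactivate menadione chemically. Protection by both would support keeping the aim.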